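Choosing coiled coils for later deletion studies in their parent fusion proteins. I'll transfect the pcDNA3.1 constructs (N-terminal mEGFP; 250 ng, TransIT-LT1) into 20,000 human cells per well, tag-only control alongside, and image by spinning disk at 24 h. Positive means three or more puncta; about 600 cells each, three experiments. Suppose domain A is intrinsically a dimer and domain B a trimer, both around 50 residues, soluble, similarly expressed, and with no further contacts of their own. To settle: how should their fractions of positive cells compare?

I'll follow the protein from translation onwards. Each chain carries one mEGFP and one short helix, which assembles into a dimer for A or a trimer for B. That uses up its binding surface. With no further contacts, nothing joins one oligomer to another, so more expression just makes more small, soluble particles. Two or three fluorophores moving together will look diffuse by spinning disk.

Could the tag supply the missing links? A sticky tag on a trimer could build a network, but mEGFP's dimer interface is disrupted, with a dissociation constant of roughly tens of millimolar against likely expression of micromolar to tens of micromolar. Three tags per particle are unlikely to close that thousandfold gap, and contacts within one bundle wouldn't connect it to others.

Some protein could end up in lysosomes or stress aggregates in the brightest cells and be counted as spots. For soluble, similarly expressed constructs, I'd expect that to reach three puncta only rarely, much as with the tag alone.

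I therefore expect both fractions to be near zero, at about the tag-only level, with no meaningful advantage for the trimer. Either domain could still support condensation in its parent fusion, where other regions supply additional contacts, so I wouldn't drop either from the deletion studies for scoring negative here.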